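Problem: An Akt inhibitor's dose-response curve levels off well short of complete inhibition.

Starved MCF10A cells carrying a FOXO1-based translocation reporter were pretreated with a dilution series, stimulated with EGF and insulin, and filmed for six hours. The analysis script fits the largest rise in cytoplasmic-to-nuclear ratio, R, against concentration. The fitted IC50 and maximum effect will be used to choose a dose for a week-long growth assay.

**Likely cause:** The script is picking up an early pulse of export that persists under full Akt blockade and fades in about an hour. This creates a false floor, can distort the IC50, and encourages overdosing.

**Remedy:** Rescore the movies before choosing a dose.

1. Run vehicle, unstimulated and two separate reference inhibitor controls, such as fully effective MK2206 and ipatasertib.
2. Plot each reference's median change from baseline divided by the vehicle's. Use only times after both curves settle near zero. Until you have these controls, use 90-360 minutes provisionally, as the boundary can differ between setups.
3. Remove data from about 75 minutes before each mitotic drop onward.
4. Subtract each cell's pre-stimulus median from its median in the window, and refit.

**Verification:** Fully inhibited wells should now score near or below unstimulated wells. Check that vehicle traces are not saturated, since a ceiling can hide partial inhibition. If R remains high late in the movie at the top doses, test for incomplete inhibition by measuring PRAS40 phosphorylation.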